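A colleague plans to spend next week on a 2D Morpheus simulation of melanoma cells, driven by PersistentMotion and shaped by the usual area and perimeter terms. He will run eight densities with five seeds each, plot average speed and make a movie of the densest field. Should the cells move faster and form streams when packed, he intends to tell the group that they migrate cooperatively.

The plan needs a second arm before it can support that conclusion. With this motility plugin in 2D, packing makes cells faster when there is no connectivity constraint and slower when there is one. He should expect the rise he hopes for, and expect one setting to overturn it.

I would schedule another forty runs now, covering the same densities and seeds with ConnectivityConstraint as the sole edit. He should also place one constrained cell in an empty field to make sure that it still gets around.

His area and perimeter terms are no substitute, since neither guarantees that a cell stays in one piece. Fragments slipping through neighbours probably explain the rise, although the constraint might also jam packed cells by rejecting moves. Nor will the movie settle the matter, because streams also form in models that get the density dependence wrong.

My recommendation is to go ahead with both arms and show them on one slide. He can keep any speed-up that holds in the constrained arm. If it appears only in the original arm, he should tell the group that it depends on the connectivity setting and drop the claim of cooperation.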